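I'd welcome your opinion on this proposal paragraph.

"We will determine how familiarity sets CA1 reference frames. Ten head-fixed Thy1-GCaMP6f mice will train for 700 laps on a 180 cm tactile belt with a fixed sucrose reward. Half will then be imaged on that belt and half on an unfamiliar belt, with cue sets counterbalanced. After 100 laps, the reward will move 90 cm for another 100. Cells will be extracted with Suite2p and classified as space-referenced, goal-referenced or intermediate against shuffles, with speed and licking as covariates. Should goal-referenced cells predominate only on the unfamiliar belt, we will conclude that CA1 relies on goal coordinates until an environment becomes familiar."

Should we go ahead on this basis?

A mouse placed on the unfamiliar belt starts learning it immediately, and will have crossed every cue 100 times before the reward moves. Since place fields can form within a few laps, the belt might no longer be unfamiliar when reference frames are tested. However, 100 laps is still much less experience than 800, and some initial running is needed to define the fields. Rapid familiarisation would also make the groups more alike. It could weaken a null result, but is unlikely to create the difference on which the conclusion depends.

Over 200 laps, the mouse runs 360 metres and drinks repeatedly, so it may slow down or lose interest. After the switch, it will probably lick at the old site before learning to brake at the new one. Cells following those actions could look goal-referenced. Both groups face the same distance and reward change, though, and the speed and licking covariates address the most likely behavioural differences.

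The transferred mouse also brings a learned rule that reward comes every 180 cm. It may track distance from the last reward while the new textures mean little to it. But would it stop once it knew those textures? This mouse has seen every landmark replaced while the reward rule survived, and following that rule continues to earn sucrose. It may have little reason to return to belt coordinates. A mouse kept on its original belt has never had that experience.

The comparison therefore mixes being new with being second, whichever cue set comes first. Goal-referenced cells could predominate on the second belt both now and after days of practice, and a single session at first exposure would look the same as a temporary response to novelty. The proposal would then claim a transition that does not occur. Persistence is only a risk, since results in second environments are mixed across laboratories, but it is one you should check directly.

Before making the claim, include a separate cohort tested on the second belt after a matching 700 laps there, with no earlier reward move. Conclude that familiarity ends the reliance on goal coordinates only if those mice shift back towards the proportions seen on the first belt.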